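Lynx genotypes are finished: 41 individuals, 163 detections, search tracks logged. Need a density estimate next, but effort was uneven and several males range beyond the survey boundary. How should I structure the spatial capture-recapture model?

I'd fit a sex-specific model in secr or oSCR, using searched grid cells as detectors and track length as effort. Males crossing the boundary are handled by extending the habitat mask.

1. Limit the data to a plausibly closed period, ideally two or three months, and exclude dependent kittens.
2. Make cells no wider than about 1.5 times female sigma (the movement scale), often 1 to 2.5 km. Include searched cells without detections.
3. Use Poisson counts with a hazard half-normal function, entering kilometres searched, including repeat visits, as usage. Count samples from one kill site or continuously followed trail once, since they aren't independent.
4. Buffer the mask by four times male sigma, exclude true non-habitat, and check that widening it leaves density unchanged.
5. Let sigma and baseline detection vary by sex (hcov in secr accommodates unknowns). Start with constant density, add snow conditions or search method to detection if relevant, and compare a few models by AICc.

Four detections per animal is workable, but count recaptures in different cells for each sex. With fewer than about 20, sigma may be imprecise, and telemetry or an informative Bayesian prior would help. Refit without any extreme movement, because one disperser can inflate sigma.

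Before fitting, recheck single-detection genotypes for near matches, as false individuals inflate density. Report density with its interval, and use region.N for abundance within your boundary.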